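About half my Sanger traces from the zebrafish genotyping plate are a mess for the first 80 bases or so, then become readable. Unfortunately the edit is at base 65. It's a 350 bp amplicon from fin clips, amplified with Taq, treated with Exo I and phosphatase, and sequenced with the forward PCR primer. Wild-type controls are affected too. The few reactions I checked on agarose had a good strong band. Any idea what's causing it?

My best bet is primer dimer. It survives Exo I because it is double-stranded, then sequences on top of your amplicon until it runs out at around 80 bases. A strong main band doesn't exclude it, since short products stain faintly.

For this plate, resequence the cleaned products with the reverse primer. The edit will be roughly 260 to 290 bases in, well beyond the mess. Try a few first, including a wild type.

The raw traces should distinguish the two likely causes:

- Dimer gives sharp, overlapping peaks that stop abruptly, often with a drop in signal. Confirm it by running good and bad samples beside a no-template control on 3% agarose. Use hot-start Taq, reduce the primers to 0.2 µM and raise the annealing temperature by 2 to 3 °C. A 1x bead cleanup should remove most dimer from existing products.
- Dye blobs give broad humps, often around bases 60 to 80, with normal peaks underneath. Ask the facility to repeat those with better terminator cleanup, and check that you are submitting enough template, about 5 to 10 ng.

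If the reverse reads are poor too, move the forward primer so that the edit is 150 to 200 bases in. Remember that heterozygous indels will still give double peaks from the edit onwards.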